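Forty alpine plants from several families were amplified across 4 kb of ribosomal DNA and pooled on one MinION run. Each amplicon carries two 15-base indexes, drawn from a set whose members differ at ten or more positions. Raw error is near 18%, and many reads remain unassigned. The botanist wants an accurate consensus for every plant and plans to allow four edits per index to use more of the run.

Those consensuses could blend different plants, carrying roughly ten times more errors on average. Tags d edits apart tolerate k errors when 2k + 1 ≤ d, which suggests four. Yet a tag here averages 15 × 0.18 = 2.7 errors, so some exceed four. Indels also narrow the separation, and searches can hit flanking sequence. Foreign reads therefore enter, and polishing may not outvote them. Require both indexes within two edits, and sequence more for depth: 30 reads per plant at minimum, preferably 100 or more. Subsample against independent references to see where accuracy levels off.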